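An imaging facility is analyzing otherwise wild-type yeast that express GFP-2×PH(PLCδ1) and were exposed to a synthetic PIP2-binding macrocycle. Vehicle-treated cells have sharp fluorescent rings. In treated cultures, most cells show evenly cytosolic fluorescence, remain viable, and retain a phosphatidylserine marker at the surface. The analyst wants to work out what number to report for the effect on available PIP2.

A ring appears when enough reporter finds accessible lipid. If the reporter outcompetes a compound, rings persist despite biological activity, and PIP2 must be lowered partway to expose the effect. These rings have already vanished in cells that began with normal PIP2, so nothing is being masked.

The ordinary calculation follows. For each replicate, take 100 × ringed cells ÷ all cells, then subtract the treated value from the vehicle value. Report the mean difference and its uncertainty as evidence of reduced availability. Whether total PIP2 changed is a separate measurement.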